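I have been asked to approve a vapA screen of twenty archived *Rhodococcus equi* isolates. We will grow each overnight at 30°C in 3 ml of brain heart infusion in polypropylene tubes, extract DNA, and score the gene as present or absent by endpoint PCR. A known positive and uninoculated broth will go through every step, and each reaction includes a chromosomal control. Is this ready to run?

The obvious worry is contaminated reagents, but the broth blank should reveal those.

What makes me pause is that every isolate will grow against one untested consumable. Unlisted properties of a batch can change how cells behave, and the change then gets recorded as a trait of the cells. With this very gene, certain lots of plastic raise the mRNA about 70-fold over glass at 30°C, for reasons nobody knows. If I needed a low-expression reference, I would grow it in glass and test any plastic against that.

To mislead me, though, the effect needs a readout that depends on expression, and mine is the presence of DNA. These tubes may well switch vapA on. An isolate carrying the gene will give a band either way, and induction cannot supply the gene to one that lacks it. I will approve the plan as written, with the polypropylene tubes and the controls already listed.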